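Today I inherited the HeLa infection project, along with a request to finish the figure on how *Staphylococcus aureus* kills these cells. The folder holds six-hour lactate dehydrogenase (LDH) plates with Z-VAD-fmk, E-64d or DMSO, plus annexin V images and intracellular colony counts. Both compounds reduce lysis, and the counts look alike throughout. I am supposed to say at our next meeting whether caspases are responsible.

I need to list what these compounds can hit, and there are two organisms in each well. Beyond host caspases, cathepsins and calpains, there is staphopain A, a cysteine protease the bacteria secrete. Z-VAD-fmk inhibits the purified enzyme, and E-64 does so more strongly, which makes the E-64d wells ambiguous too.

Could that matter enough? Most epithelial lysis at six hours can depend on staphopain A, so even partial inhibition might explain a lot. My images cannot help, because the death it drives is annexin V-positive. Neither can my counts, because bacteria lacking it invade, escape the phagosome and start replicating normally.

First, I will titrate Z-VAD-fmk against purified staphopain A using a fluorogenic substrate, bracketing our dose. I need vehicle, no-enzyme and E-64 wells. That still will not tell me how much inhibition happens inside cells, which is an open question.

Second, I will compare drug and DMSO with wild-type, protease-deficient and complemented bacteria. After subtracting the matching uninfected wells, I will take protection as 1 − (drug LDH / DMSO LDH). If the drug still protects against the mutant, it has another target. If it stops protecting, it was blocking either staphopain or something downstream, such as caspases. I cannot shortcut this by adding enzyme to the medium, since killing requires cytosolic bacteria.

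Third, I will sample at six, eight and ten hours, and later if necessary. The mutant only kills more slowly, and I must not mistake too little lysis for a lack of protection.

Finally, I will infect caspase-knockout cells and film parental cells with a caspase reporter and a membrane-impermeant dye. Late activation alone will not show causation.

At the meeting I will give the reduction and its time point, and explain that caspase dependence is unproven because the drug also inhibits staphopain A.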